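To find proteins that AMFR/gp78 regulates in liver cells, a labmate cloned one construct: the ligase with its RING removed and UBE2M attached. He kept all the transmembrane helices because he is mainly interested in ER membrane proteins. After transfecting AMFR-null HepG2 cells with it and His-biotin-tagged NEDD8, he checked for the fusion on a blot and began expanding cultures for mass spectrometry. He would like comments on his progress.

Most people would start by deleting just the RING, but that AMFR fusion can be expressed and barely transfer NEDD8. The cytosolic CUE domain, alone or extended through G2BR, can label even membrane-anchored FAF2. He should fuse both short fragments to UBE2M and run them beside his construct, with unfused AMFR as the baseline. Only fusions that increase total NEDD8 conjugates and modify FAF2 deserve scaling up, however unnatural they look. The evidence for this ranking is qualitative, so his own blots should settle the choice.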